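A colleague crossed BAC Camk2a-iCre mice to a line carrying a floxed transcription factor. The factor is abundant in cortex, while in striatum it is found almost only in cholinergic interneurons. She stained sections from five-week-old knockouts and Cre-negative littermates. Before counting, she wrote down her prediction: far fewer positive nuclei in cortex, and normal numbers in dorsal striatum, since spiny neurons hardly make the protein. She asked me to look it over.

The driver is the BAC iCre line, which recombines in roughly 80% of striatal cholinergic interneurons despite its reputation for targeting only projection neurons. The fraction of positive nuclei remaining is about 1 − f × r, where f is the cholinergic share of positive cells and r is the fraction of those interneurons recombined. Here that gives about 0.2. If her allele deletes efficiently, she should predict 80–90% fewer positive striatal nuclei. She should also count cells stained for choline acetyltransferase, because the interneurons can lose the protein and survive.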